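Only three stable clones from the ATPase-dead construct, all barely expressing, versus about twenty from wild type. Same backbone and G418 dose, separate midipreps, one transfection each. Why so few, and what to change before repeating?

My best bet is that the ATPase-dead protein is toxic, so selection left only clones that barely express it. Such mutants often act as dominant negatives, binding partners or substrates without releasing them. A poor midiprep or transfection comes next, since you have only one of each, although that explains low clone numbers better than low expression. An unstable mutant would explain weak expression, but not fewer colonies.

To tell these apart, transfect both plasmids in triplicate with a little GFP plasmid, then check fluorescence and blot at 24 and 72 hours. Similar starts followed by loss of green cells with the mutant suggest toxicity. Poor GFP from the outset points to the DNA, so make fresh endotoxin-free preps side by side. Persistent GFP with little mutant protein suggests instability or a construct error. Sequence the whole plasmid meanwhile, and if it is correct but the protein is unstable, try another catalytic substitution.

For the repeat, I would put both versions in a doxycycline-inducible vector and select uninduced, in tetracycline-free serum, with empty vector and untransfected controls. Then titrate doxycycline from about 1 to 1,000 ng/mL to match expression, and assay within 24 to 48 hours. Transient expression is the fallback.

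Avoid relying on the three survivors, as they may have adapted to the mutant.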